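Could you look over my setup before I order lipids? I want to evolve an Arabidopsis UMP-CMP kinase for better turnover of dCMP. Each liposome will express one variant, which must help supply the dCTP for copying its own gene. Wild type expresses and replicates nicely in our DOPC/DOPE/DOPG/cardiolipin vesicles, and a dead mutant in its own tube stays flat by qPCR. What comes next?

Add cholesterol to that order and begin at 30 mol%, reducing the other lipids proportionally. Even charged cytidine nucleotides may travel between liposomes, rewarding useless variants, and your isolated mutant had no producers to feed it. Prepare wild-type and mutant vesicles independently. Once all thawing is finished, incubate each alone and as an equal blend, with DNase outside. If mutant-specific qPCR shows extra amplification in the blend, you have cross-feeding. Cholesterol should lessen this, but support comes from a different enzyme, so run your old membrane alongside.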